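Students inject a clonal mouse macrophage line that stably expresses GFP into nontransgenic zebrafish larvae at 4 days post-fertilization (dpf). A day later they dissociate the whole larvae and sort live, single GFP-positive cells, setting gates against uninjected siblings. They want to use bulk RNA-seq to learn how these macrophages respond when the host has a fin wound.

A reporter labels whichever cells carry and express it. In mpeg1.1:GFP larvae, even at 5 dpf, that includes metaphocytes, neutrophils, and dendritic-like and NK-like cells.

**1. When does a GFP sort need independent evidence of identity?**
It needs this when several cell types express the reporter, since autofluorescence gates retain them all.

**2. Can that happen here?**
No. The hosts lack a transgene, so only the macrophage clone makes GFP.

**3. How should the students proceed?**
They should keep their gates, check sort purity as usual, and compare replicate wounded and unwounded pools.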